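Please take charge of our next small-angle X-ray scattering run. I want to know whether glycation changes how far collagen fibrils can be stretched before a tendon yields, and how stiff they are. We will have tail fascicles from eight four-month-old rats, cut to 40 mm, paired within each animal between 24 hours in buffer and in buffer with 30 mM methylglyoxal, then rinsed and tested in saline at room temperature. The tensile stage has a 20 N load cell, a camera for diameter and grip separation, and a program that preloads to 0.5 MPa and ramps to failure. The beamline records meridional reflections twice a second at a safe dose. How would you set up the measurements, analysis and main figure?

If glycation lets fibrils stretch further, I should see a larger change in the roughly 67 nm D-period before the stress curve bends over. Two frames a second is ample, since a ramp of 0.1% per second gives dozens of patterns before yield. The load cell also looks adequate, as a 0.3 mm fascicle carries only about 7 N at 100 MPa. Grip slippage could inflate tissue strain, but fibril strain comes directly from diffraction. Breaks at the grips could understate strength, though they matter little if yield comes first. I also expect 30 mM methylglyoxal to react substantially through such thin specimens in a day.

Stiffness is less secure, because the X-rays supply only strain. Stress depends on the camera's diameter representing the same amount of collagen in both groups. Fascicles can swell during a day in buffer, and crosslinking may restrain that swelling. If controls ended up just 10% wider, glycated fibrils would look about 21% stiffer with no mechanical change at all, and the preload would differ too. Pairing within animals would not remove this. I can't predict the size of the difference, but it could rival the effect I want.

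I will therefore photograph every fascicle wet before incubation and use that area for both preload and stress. Strain has a reference too, so could the treatment move that as well? A fibril that starts shorter and yields at the same period would show more strain without reaching any longer spacing. Reasoning raises that possibility but cannot supply its direction or size. There is experimental evidence in tendon, though limited, that heavy methylglyoxal treatment can shorten the starting period by a nanometre or two, which rivals the whole extension to yield.

I'll ramp at 0.1% per second, define yield by a 0.2% offset, and compare the period at preload within each pair before normalising anything. If it matches, ordinary strain will do. If it differs, I'll split the difference in extension into a change in starting period and a change in period at yield, claiming a longer reach only from the latter. Apparent stiffness will be the slope of stress against period. The main figure will show stress against absolute period, beside paired starting periods, yield periods and stiffnesses with confidence intervals, with percentage strain secondary.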